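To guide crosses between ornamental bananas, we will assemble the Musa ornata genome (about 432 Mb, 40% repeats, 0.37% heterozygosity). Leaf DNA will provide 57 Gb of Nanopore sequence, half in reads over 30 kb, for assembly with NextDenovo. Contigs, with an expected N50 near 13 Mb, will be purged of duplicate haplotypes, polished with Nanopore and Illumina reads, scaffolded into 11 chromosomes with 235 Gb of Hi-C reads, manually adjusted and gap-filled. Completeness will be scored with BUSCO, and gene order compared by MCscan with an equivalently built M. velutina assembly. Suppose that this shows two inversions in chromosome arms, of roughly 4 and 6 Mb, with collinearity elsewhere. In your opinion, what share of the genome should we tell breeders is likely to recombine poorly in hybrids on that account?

I first want to know whether the inversions are real, since Hi-C scaffolding can flip a contig. The Nanopore data give roughly 130-fold coverage, about 65-fold in reads over 30 kb, and Hi-C adds over 500-fold, so depth is not limiting. With a contig N50 of 13 Mb against chromosomes averaging 39 Mb, each chromosome should consist mostly of a few large pieces. Segments of 4 and 6 Mb in the arms will probably lie within contigs, or have their breakpoints there. I would suspect misorientation if both ends coincided with scaffold joins, but spanning reads and the contact maps can readily check that. Real inversions are more likely.

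Next I ask how far the effect reaches. In a hybrid carrying both arrangements, the inverted segment pairs poorly, and single crossovers within it generally give unbalanced products, so few recombinants are recovered. At a rough 3 to 4 cM per Mb, each inversion spans about 12 to 24 cM, too short for double crossovers to restore much exchange. Together they cover 10 of 432 Mb, or 2.3%. Suppression can spread beyond the breakpoints, but even an extra megabase at all four ends brings that only to 14 Mb, or 3.2%. Reaching 10% would need over 30 Mb of affected flanking sequence, which seems unlikely with collinearity elsewhere. Because arms are rich in genes and crossovers, the share of the genetic map may be somewhat greater than the physical share.

I would tell breeders that about 2–3% of the genome is likely to recombine poorly on account of these inversions, assuming their parents carry the sequenced arrangements. I would give them the coordinates and flanking markers of both blocks, since genes within each will tend to be inherited together. The inversions give little reason to expect difficulty elsewhere.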